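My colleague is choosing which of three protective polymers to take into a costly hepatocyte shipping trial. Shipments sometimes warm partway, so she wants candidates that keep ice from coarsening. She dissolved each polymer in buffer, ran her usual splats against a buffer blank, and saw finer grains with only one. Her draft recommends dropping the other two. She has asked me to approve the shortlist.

Retest all three polymers with hepatocytes present before dropping any. The shipments will contain cells, and a polymer that does nothing in buffer can inhibit recrystallization in a suspension. The present shortlist could therefore exclude a useful candidate.

For each polymer, run buffer, polymer alone, washed hepatocytes alone, and polymer with hepatocytes. Use its protective concentration and equal cell counts, covering the shipping density and values on either side. Anneal the splats at −8 °C for 20 minutes, then average the ten largest grains per field across at least three independent replicates.

Divide the combination's grain size by that of hepatocytes alone, which allows for obstruction by the cells themselves. Then divide the polymer-only size by the buffer size. If the first quotient is clearly below both one and the second, inhibition depends on cells.

Base the shortlist on activity at shipping density. A polymer inactive in both comparisons can reasonably be dropped on this criterion. The list may stay unchanged, since the evidence for cell dependence is narrow and comes from red cells. The trial must still measure recovery, which finer ice does not guarantee.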